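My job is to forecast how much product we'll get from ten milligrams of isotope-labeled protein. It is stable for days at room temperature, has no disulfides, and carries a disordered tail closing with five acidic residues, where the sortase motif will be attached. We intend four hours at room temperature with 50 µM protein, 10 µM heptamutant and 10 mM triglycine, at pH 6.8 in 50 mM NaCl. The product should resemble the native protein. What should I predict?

Degradation during an afternoon on the bench would be most people's first thought, but this protein lasts for days.

I'm tempted to write down nearly ten milligrams, simply because the motif will be out in solvent. That treats a recognition site as though it worked independently of the chain it sits in. An enzyme has to accommodate the adjoining residues as it binds, so they can set the pace even when the site is wide open.

What adjoins ours is a solid block of aspartate and glutamate. The suggested trouble is that this hinders the motif's leucine from slipping into the hydrophobic pocket, though charge hasn't been established as the reason. My optimistic figure would be too high, and we would leave expensive protein unconverted.

For the present design, then, I'll predict incomplete ligation at four hours, with no exact yield. Acidic residues immediately before the motif can slow sortase, and a flexible tail is no protection. I'll ask for one glycine between them and the motif before we buy labeled medium, keeping the normal glycine on the far side. With that change I can forecast over 90% conversion in four hours, before purification losses. Ten glycine-serine residues should give completion in half an hour, but we have time to spare and want few additions. I'll verify the single-glycine forecast on unlabeled protein, with intact mass spectra at half-hour intervals.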